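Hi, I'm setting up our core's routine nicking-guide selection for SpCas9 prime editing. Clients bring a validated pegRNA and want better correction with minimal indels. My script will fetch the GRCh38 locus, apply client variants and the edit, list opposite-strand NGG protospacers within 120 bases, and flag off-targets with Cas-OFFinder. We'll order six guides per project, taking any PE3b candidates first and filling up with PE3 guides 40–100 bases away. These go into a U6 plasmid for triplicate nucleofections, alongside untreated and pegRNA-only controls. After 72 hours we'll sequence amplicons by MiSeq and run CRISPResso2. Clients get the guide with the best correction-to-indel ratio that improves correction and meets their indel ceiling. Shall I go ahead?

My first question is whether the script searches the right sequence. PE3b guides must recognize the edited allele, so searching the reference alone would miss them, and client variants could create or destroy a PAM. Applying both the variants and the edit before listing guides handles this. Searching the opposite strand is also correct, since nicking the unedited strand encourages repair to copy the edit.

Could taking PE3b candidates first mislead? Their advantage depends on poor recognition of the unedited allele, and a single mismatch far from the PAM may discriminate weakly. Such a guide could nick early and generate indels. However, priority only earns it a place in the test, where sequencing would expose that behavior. Scarcity concerns me more. Few NGG protospacers overlap a small edit, so many clients would receive only PE3 guides, which allow simultaneous nicks and more indels. Does an empty list really mean that no edit-specific guide exists? That assumes the second nick needs an optimal PAM, yet SpCas9 also recognizes NAG weakly.

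I cannot tell from principles whether that activity is enough. Experimental results indicate that an NAG PE3b guide can raise correction while keeping indels very low, though the evidence is limited and others may do nothing. Requiring improvement over the pegRNA alone will distinguish a clean guide from an inactive one.

I would widen the PE3b search to NGG and NAG, roughly doubling those candidates, and give both classes priority among the six slots before adding NGG PE3 guides. The rest can run as planned.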